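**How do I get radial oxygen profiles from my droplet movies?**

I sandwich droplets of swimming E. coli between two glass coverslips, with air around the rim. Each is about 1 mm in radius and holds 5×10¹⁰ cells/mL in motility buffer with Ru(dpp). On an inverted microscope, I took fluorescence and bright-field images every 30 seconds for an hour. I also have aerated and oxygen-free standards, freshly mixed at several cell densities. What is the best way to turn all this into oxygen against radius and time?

**Best answer**

Your droplets have a radius well beyond the distance oxygen can penetrate. That distance is L = √(D·c_sat/(k·n)), where D is oxygen diffusivity, c_sat its saturation concentration, n cell density and k uptake, about 4×10⁴ molecules per cell per second in buffer. For you, L is roughly 400 µm.

Expect the centre to run out of oxygen. Cells there stop swimming and settle on the lower coverslip, where they scatter light between the dye and your objective. Since oxygen also dims Ru(dpp), that region will falsely look oxygenated. Your mixed standards have no sediment, so matching their density will not reliably fix this. A transmitted-light correction may also fail, because it averages over depth.

Do this instead:

1. **Outline the dense core in bright field, in every frame.** It can appear within minutes, then persist or erode over an hour. Confirm at high magnification that its cells are immotile, using a repeat droplet if necessary.
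2. **Mask it and label it "inferred anoxic".** Convert the whole droplet only in frames without a core.
3. In the motile shell, average background-corrected intensity I by distance from the edge. Flag the dense band at the rim, which may scatter too.
4. Divide by the air-saturated signal to get F = I/I_air. Calculate c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is F for your oxygen-free standard. Use an empirical curve if intermediate standards depart from linear Stern–Volmer quenching.
5. If you want total oxygen, integrate over the shell alone.

The shell should start out about L wide, with oxygen nearing zero at its inner boundary. Any rise further in signals the artefact, because glass supplies no oxygen. Don't pin the rim to saturation, since slow interfacial transfer can keep it lower. Measuring the core directly would take something less sensitive to scattering, such as lifetime imaging.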